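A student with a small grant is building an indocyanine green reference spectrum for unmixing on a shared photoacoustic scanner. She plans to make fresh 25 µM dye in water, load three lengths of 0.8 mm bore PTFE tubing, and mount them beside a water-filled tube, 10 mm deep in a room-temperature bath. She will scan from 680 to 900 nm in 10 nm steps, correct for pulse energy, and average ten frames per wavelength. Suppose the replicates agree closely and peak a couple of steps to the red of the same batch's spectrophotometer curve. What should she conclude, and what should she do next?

Close agreement shows that the shift of roughly 20 nm is repeatable, but three identical tubes would share any systematic error. The bath is an unlikely cause because, although water absorbs near-infrared light, its attenuation over 10 mm changes by only about a percent between 780 and 800 nm. Absorption within the dye column could flatten the peak but should barely move it. The dye also associates with itself, yet its dimers absorb toward 700 nm, while its strongly red-shifted aggregates lie near 890 nm and are improbable in a fresh 25 µM solution.

The tubing is harder to dismiss. PTFE presents a hydrophobic surface, and a narrow bore provides a lot of wall for little liquid. Indocyanine green is amphiphilic, and binding to hydrophobic surroundings can move its peak redward by about the amount seen. A bound layer could also contribute disproportionately, since a scanner with limited bandwidth emphasizes sharp boundaries. The water-filled tube would miss this because it has never held dye. Adsorption is plausible but unproven, and a wavelength offset or faulty energy correction could also displace the peak.

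She should therefore treat the curve as the spectrum of dye in this tubing on this scanner, and hold off using it for unmixing. Her next step is to flush one dye-loaded tube with a few volumes of water, without moving it, and rescan beside the untouched water tube. A residual signal near 800 nm would implicate bound dye, and she should then rebuild the reference in a hydrophilic holder, such as a thin-walled glass capillary. A clean tube would weaken that explanation, though loosely bound dye can rinse away, and would justify asking the facility to check the laser calibration before she buys anything.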